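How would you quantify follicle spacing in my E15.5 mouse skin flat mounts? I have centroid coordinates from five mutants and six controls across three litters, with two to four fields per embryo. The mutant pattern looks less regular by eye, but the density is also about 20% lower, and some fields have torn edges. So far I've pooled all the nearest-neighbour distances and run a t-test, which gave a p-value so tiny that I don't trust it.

I'd calculate one density-corrected regularity score per embryo. You're right to distrust that p-value, because pooling treats dependent distances as independent replicates. Also, 20% lower density alone increases spacing by about 12%.

Use the coefficient of variation of nearest-neighbour distances as your main measure, since it is independent of scale, and report density separately. Draw a mask of intact tissue for each field. Measure only from follicles at least one and a half typical spacings inside its boundary, while allowing all follicles to serve as neighbours.

Average the fields within each embryo, weighting by usable follicles, then fit a linear model with genotype and litter as fixed effects. Plot all eleven embryos, coloured by litter, and give the genotype difference with its confidence interval. Match body region and analyse primary follicles separately, as the second wave appears around E15.5 and a slight delay could mimic a spacing defect.

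To distinguish disordered placement from missing follicles, randomly thin the controls to mutant density a few hundred times and recalculate the score. If mutants are more irregular still, random loss alone doesn't explain them. For a fuller picture, spatstat in R accepts your masks and gives edge-corrected pair correlation functions, where a lower, broader first peak after scaling for density indicates weaker order.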